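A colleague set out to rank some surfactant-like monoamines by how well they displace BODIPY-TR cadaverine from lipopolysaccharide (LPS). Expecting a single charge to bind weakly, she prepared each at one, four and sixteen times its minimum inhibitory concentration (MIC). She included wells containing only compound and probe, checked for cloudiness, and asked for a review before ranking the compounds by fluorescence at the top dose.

That ranking could come out backward. Such compounds can free much of the probe at a quarter of the MIC, yet lose signal from around twice the MIC, even below their critical micelle concentration. The likely cause is quenching in mixed micelles containing LPS, which neither of her checks excludes. She should repeat at one eighth, one quarter, one half and one times the MIC, then rank on rising responses at equal molar concentrations. Support for this range is limited, so she should inspect every curve, reporting any declining points without fitting them.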